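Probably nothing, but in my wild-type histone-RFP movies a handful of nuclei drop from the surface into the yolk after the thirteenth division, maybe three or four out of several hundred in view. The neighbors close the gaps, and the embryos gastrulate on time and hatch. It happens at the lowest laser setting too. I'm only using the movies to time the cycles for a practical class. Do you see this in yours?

What you're describing is nuclear fallout, and a little is normal in wild-type embryos. Nuclei with damaged DNA or a faulty division lose their attachment to the cortex and sink into the yolk, which keeps them out of the blastoderm. Three or four out of several hundred is unremarkable, especially with timely gastrulation and hatching, and nothing here suggests laser damage.

Your movies are fine for timing the cycles. Use the same landmark each time, such as anaphase onset, and note the temperature, since cycle lengths depend on it. You might also point out a sinking nucleus to the students as an example of the embryo's quality control.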